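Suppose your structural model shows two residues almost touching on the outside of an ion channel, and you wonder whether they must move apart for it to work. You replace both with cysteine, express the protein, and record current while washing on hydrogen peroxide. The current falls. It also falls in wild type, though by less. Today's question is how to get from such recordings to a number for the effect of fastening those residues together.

A quick division by wild type can blame the link for current that was lost some other way. Each cysteine you added is a target in its own right. Peroxide can attack one, perhaps taking it to sulfinic or sulfonic acid, and strongly inhibit the channel with no partner involved. DTT will not repair that.

So you need four constructs in every experiment: wild type, each single mutant and the double. You also want a gentler way to make the link.

Begin by asking whether the bond is there already. Give 10 mM DTT for two to five minutes. If just the double responds, you may have to reduce and wash before an oxidant does anything.

Now comes the step to remember. Take fresh cells and perfuse 1 µM copper sulfate for about 40 seconds. That can be enough to fasten the pair without inhibiting any control. Wash, and follow with a minute of 10 mM DTT. You are looking for three things: only the double changes, washing leaves the change in place, and DTT removes it. Always try wild type first, since some channels, reportedly including human ENaC, are inhibited at this dose.

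On another set of cells, give 0.045% peroxide for three minutes, buffer for one and DTT for two. Does either single sink below wild type and stay there? That is your side reaction.

Then do the arithmetic. Call the after-to-before ratio of blocker-sensitive current R. Multiply the two singles' ratios and divide by wild type's to get R_expected. Linking accounts for an inhibition of 1 − R_double / R_expected. We assumed independence, although the reactions compete, so a big correction calls for the second reagent. Trust whichever leaves your controls steadiest. If the singles behave like wild type, peroxide will do.

Finally, keep your claim modest. You measured whole-cell current with an unknown fraction linked, and copper may have catalyzed a disulfide or held the thiols itself. This guidance comes from a single cysteine pair, so test both reagents at every new site.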